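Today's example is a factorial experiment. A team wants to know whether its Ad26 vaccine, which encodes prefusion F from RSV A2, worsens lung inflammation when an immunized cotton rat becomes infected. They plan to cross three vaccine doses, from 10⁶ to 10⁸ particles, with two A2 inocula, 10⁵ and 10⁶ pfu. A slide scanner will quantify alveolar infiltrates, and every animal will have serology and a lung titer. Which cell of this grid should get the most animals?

None will deliver many animals with both antibodies and lung virus. Against the matched strain, nearly every responder is protected. Ten times more inoculum barely changes that and tends to raise background alveolitis, however you measure it. You need two changes together. Challenge with RSV B Wash 18537 at the usual 10⁵ pfu, and vaccinate at the edge of seroconversion, 2×10⁵ to 6×10⁵ particles, favoring the bottom. From 10⁶ upward, cross-protection closes the window again. That range rests on one vaccine, so pilot yours for roughly three quarters seroconversion.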